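On a yeast array that measures transcription by labelling growing RNA, short genes give stronger signals than their load of polymerase warrants. The reason may be that polymerases move along the gene during labelling. Whatever the explanation, a ranking of transcription rates becomes partly a ranking of shortness.

On oil-misted agar, bacteria are ranked for surfactant activity by the halos around their colonies. Yet a strain with a modest halo can yield the most active extract, probably because its surfactant dissolves poorly and stays put. Each assay rewards a trait, shortness or mobility, that nobody set out to measure.

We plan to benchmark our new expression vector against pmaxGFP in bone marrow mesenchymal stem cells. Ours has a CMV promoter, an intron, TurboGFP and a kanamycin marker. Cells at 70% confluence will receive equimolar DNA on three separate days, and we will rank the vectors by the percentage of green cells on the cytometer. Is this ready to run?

Ask what else could raise this score, and whether both contenders have it equally. Weak signals get lost in background, so whichever contender is easier to see will seem more successful. Here reporter brightness acts as shortness does on the array and mobility does on the plate, although the mechanisms are unrelated. Dim expressers will be counted as negative, and their vector blamed.

Close kinship between GFPs is no protection. Putting TurboGFP in place of pmaxGFP's reporter reduces apparent transfection efficiency along with brightness, possibly because the original forms stable aggregates. The plan therefore favours the kit. There is no established correction factor, so amend it before starting.

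1. Replace the kit backbone's reporter with our exact TurboGFP insert, including its translation start context.
2. Run our vector (A), this construct (B) and pmaxGFP (C), with a nonfluorescent plasmid to set the gate.
3. Calculate same-day ratios of percent positive and of intensity.
4. Report B/C as the reporter's contribution, and rank the vectors on A/B.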